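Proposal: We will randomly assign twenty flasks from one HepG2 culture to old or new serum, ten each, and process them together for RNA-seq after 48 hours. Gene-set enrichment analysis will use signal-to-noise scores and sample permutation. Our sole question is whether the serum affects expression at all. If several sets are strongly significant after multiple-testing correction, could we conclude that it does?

Review: I paused over a score that reflects abundance as well as change, since such mixed measures can single out the wrong things. In finches, an activity gene responds to hopping as well as hearing, so movement areas of the brain can be labelled auditory.

With flasks this alike, signal-to-noise scores can grow with read count. A few abundant, changed genes then lift a set above anything that shuffled labels produce, although it has no excess of changed genes.

That may well happen here, but it requires genes that really changed, which is all you intend to claim. If the serum does nothing, the randomly assigned labels are interchangeable and the permutation test keeps its usual error rate. Run the analysis as proposed, and read that result as evidence that the serum affects expression.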